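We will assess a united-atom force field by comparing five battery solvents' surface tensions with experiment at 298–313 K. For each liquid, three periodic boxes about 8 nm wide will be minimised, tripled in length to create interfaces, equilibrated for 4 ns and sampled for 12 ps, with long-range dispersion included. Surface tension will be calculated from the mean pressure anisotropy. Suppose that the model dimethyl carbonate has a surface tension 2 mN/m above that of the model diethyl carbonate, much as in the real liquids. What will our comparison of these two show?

Resolving a 2 mN/m gap requires an uncertainty well below that, so we must first ask how much averaging 12 ps provides. Surface tension is half the box length times the pressure anisotropy. In a 24 nm box, the gap corresponds to under 2 bar, whereas the instantaneous anisotropy fluctuates by roughly 50–100 bar. With correlation times of a few tenths of a picosecond, each run supplies only a few dozen independent samples. Even after averaging three boxes, the uncertainty in the difference will be roughly 10 mN/m. The 4 ns equilibration adds nothing to that average, and the errors in the two liquids are independent, so they will not cancel.

Error falls with the square root of sampling time, so reaching about 0.5 mN/m needs several hundred times more data. We should extend each run to around 10–20 ns and check convergence by block averaging. As planned, the comparison will not resolve the two carbonates, and will rank them in the wrong order nearly as often as the right one.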